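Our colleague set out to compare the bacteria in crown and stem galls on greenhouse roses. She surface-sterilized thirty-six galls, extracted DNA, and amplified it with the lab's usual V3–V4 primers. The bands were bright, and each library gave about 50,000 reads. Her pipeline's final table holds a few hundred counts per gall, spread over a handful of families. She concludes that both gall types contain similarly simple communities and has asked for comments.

The conclusion is premature, because about 99% of the reads never reached the table. Check the filtering log. They were probably rose chloroplast and mitochondrial sequences, leaving too few bacterial reads to reveal uncommon families. If so, remake the libraries as follows.

1. Sequence a small pilot with the chloroplast-discriminating V5–V7 pair 799F/1193R, gel-purifying the bacterial band away from the longer mitochondrial product. Results are mixed across labs, ranging from almost no host to more than 90%, so test these galls. Chloroplast product can hide in a correctly sized band. Calculate f as bacterial reads over total reads, and skip to step 6 if little host remains.

2. Otherwise, obtain this cultivar's small-subunit rRNA sequences for the organelles detected. Align them with the primers and diverse bacteria, including expected residents.

3. Design blockers that match rose perfectly and bacteria poorly, melt above the primers, and end in a 3′ C3 spacer to stop extension. They need not overlap a primer site. Blocking both organelles can lift the bacterial share in galls about twentyfold, although most reads will probably still be host.

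4. Include them in the first PCR, using a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA. Try 1–2 µM blocker, adjusting it together with annealing temperature. Bead-clean, size-select and index.

5. Sequence about three extracts blocked and unblocked, with a blank, and recalculate f. Evidence on bias is thin, so compare pairs at equal depth by weighted UniFrac and PERMANOVA, and look for taxa that disappear.

6. Find the bacterial depth D where rarefaction levels off, and budget at least D/f filtered reads using the lowest f. If D were 10,000 and f were 0.2, each gall would need 50,000.

Use one region and protocol for all thirty-six galls, and do not merge in the old libraries, because primer choice strongly shapes composition.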